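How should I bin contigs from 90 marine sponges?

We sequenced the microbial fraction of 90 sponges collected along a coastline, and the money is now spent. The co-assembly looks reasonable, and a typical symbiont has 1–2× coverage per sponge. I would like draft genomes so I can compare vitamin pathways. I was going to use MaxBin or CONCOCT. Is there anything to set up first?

Reads land on contigs by chance, so at your depth short contigs get only a handful per sponge, and those from rare symbionts often get none. Coverage-based binners can misread that noise, and CONCOCT's pseudocounts and logarithms distort it further. A multinomial mixture, such as MetaGen, models the counts themselves and can benefit from having 90 samples.

1. Tabulate reads x_ij for contig i and sponge j, using contigs above 1 kb.
2. Seed K groups by hierarchically clustering the 10–30% of contigs with most reads, using cosine distance.
3. In log space, compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij.
4. Update the weights π_k ∝ Σ_i q_ik and sample proportions a_kj ∝ Σ_i q_ik x_ij. Normalize all three quantities and iterate to convergence.
5. Pick K minimizing −2 log L + K(P+1) log N, for likelihood L, P = 90 and N contigs. Give each contig its likeliest bin.

Strains and proportionally varying symbionts may remain merged. Not every lab finds an advantage, so compare against CONCOCT using single-copy gene completeness and contamination.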